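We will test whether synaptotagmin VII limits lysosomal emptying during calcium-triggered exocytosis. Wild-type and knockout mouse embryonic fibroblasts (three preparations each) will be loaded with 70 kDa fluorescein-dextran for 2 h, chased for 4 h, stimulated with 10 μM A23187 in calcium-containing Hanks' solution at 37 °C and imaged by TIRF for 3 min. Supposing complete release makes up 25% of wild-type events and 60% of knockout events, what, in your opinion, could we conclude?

My first question is whether the ionophore treats both genotypes alike. A23187 gives a large, sustained calcium rise, which could shift the balance of partial and complete release away from that produced by a receptor or a membrane wound. But it carries calcium across membranes itself, and both genotypes see the same dose and buffer. To create a shift from 25% to 60% artificially, it would have to deliver substantially different calcium to the knockouts, and I see little reason for that. It limits how far I would generalise the percentages, while leaving the comparison intact.

Next I wonder whether the optical errors cancel. Fluorescein is dim in acidic lysosomes and brightens on fusion, so a difference in resting pH could bias release measured against prefusion brightness. However, an open lysosome equilibrates towards the same bath pH in either genotype. If complete release means a flash with lateral spread followed by a fall to local background, starting pH matters little. Bleaching under matched illumination should be similar and slow relative to release, so it is unlikely to account for 35 percentage points.

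I also consider the denominator. The complete fraction could rise because partial events disappear, without any lysosome emptying more fully. Starting from 25 complete and 75 partial events, the partial ones would have to drop to about 17, cutting total fusion by nearly 60%. That would be obvious in the events per cell from these same recordings, and nothing given suggests it.

I would conclude that synaptotagmin VII limits lysosomal emptying during ionophore-triggered exocytosis, since without it a fusion event is about 2.4 times as likely to release all its 70 kDa dextran. That fits a role in restricting fusion pore expansion or shortening its open time, although a single cargo size cannot distinguish the two.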